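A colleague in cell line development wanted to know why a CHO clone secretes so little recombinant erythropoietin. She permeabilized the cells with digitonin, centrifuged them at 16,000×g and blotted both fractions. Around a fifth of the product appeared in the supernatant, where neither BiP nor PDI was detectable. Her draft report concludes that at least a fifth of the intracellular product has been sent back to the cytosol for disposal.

The draft has its bound backwards: a fifth is the most that could be free in this extract. Erythropoietin travelling in vesicles stays suspended at that speed, even with ER residents fully pelleted. She should clear the extract at 100,000×g for 30 minutes at 4°C, verify removal of ERGIC-53, and check both supernatants by detergent-free immunodepletion against an irrelevant antibody control. Only exposed product will be captured. She can then report the cleared supernatant's share of the total, including both pellets, on a cell-equivalent basis.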